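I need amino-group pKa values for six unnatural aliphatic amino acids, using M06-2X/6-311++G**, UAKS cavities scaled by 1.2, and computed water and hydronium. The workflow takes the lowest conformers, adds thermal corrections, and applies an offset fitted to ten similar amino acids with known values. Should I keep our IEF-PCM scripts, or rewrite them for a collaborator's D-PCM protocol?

I'm comparing differently charged forms in cavities that can't quite hold their electrons. The overflow varies with the form, so the way a solvent model handles it can displace all the predictions together. That probably underlies IEF-PCM's tendency to run high for amino acids, and the advantage of D-PCM with explicit charge compensation for raw values.

A shared displacement only matters if it reaches the reported numbers, however. Mine pass through an offset fitted to close relatives, which subtracts it whatever its origin. What remains is scatter, and once an offset is fitted, IEF-PCM can do as well as compensated D-PCM or better.

I'll keep the IEF-PCM scripts, run all sixteen compounds identically, and report the six calibrated values with the residual scatter of the fit as a guide to their uncertainty.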